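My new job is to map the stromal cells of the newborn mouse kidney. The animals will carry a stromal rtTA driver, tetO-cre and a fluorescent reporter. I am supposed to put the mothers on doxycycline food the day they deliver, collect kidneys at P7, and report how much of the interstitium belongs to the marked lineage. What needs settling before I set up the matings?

Delivery needs settling. In Pdgfra-rtTA lung mesenchyme, maternal chow marks far fewer cells than chow plus pup injection, and a similar shortfall would shrink my estimate. Kidney with another driver calls for a check. I'll start a few dams on chow with 625 mg doxycycline per kg at birth, continuing to P7. At P0, half of each litter gets one intraperitoneal doxycycline dose of 100 mg/kg body weight, and half gets vehicle. At P7 I'll compare the fraction of driver-expressing cells labeled. The injection stays in my protocol unless chow alone does about as well.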